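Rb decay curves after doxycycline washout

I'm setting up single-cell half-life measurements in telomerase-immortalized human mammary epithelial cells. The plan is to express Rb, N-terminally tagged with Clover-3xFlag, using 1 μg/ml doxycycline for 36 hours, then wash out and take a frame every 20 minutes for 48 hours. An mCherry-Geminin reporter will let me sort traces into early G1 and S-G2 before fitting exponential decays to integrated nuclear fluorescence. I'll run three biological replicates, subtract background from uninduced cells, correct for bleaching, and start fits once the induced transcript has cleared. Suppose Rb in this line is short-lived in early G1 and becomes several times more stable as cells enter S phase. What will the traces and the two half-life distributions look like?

Rough, illustrative half-lives of 6 hours in early G1 and 24 hours in S-G2 set the scale. A 6-hour G1 segment would lose half its signal over 18 frames, whereas a 10-hour S-G2 segment would lose about a quarter over 30 frames. Both changes exceed a plausible frame-to-frame noise of a few percent, although the shallow slope is less well determined. A 20% error in a G1 rate of 0.12 per hour is comparable to the entire S-G2 rate of 0.03 per hour.

The signal will also run down. Those two segments together leave about 38% of the protein, and division halves that to about 19% per nucleus. After transcript clearance, perhaps 6 to 12 hours, there will probably be one or two useful cycles. This limits late fits but leaves enough data, because an asynchronous culture supplies both phases early on.

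The tag could conceivably mask or introduce a degradation signal. However, Clover is stable, is present in both phases, and lies far in sequence from Rb's pocket and C-terminal regulatory region. To erase a severalfold difference, it would have to block most G1 degradation or add turnover as fast as the G1 rate. Nothing here suggests either, although modest shifts in absolute half-life are possible.

The traces should therefore fall steeply in early G1 and flatten around the time Geminin appears, giving two approximately straight segments on a logarithmic plot. The bend may slightly precede the red signal because mCherry must accumulate and mature. Mitosis will interrupt each trace, with daughters starting at about half the maternal intensity and resuming fast decay. Early G1 half-lives should form a relatively tight, low distribution. S-G2 values should have a median several times higher, some overlap with G1, and a long upper tail from nearly flat traces.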